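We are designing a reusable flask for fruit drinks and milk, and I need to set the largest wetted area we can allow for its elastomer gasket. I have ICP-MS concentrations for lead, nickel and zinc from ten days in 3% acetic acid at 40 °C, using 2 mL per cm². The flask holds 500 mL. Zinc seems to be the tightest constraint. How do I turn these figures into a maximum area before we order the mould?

An elastomer's highest metal release can occur in either acid or 50% ethanol, the milk simulant, depending on the element. Lead can be over a hundredfold greater in ethanol, and nickel can also jump, so zinc may not be your real constraint. First repeat the exposure with fresh pieces in 50% ethanol. For each metal, call the higher of the two concentrations C. Your test used 0.5 cm² per mL, so the estimated maximum area is 250 cm² × limit ÷ C. Design comfortably below the smallest area this gives.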